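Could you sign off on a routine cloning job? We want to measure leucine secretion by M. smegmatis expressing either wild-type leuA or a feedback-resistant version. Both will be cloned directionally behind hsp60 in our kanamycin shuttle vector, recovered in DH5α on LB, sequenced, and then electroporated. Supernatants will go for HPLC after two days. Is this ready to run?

I'd change one step. You are sending a deregulated biosynthetic enzyme through an intermediate host that will express it. Unchecked flux can starve neighbouring pathways or build up harmful products, so the survivors tend to carry empty or damaged plasmids.

Feedback-resistant trpE behind hsp60 can fail entirely in DH5α while its wild type clones, probably for this reason, and rich medium or a missing partner subunit is no guarantee of safety. For LeuA this is only a suspicion, but you could be left without your test strain.

Desalt most of the variant ligation and electroporate it straight into M. smegmatis. Plate all the cells on 25 µg/mL kanamycin for three to five days. As a check, put a little of both ligations into DH5α, where recovering only the wild type would suggest selection against the variant. Screen the mycobacterial colonies by junction PCR, and sequence the promoter and complete gene from amplicons.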